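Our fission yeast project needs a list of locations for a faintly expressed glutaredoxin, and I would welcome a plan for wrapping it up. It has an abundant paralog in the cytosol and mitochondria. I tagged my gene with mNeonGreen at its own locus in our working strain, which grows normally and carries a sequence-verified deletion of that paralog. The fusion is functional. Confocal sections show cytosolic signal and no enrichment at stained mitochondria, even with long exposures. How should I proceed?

Proceed with ordinary scoring and read the images as cytosolic. An abundant, redundant paralog can conceal one location of a scarce protein when it is present in the cells being imaged. Your working strain already lacks that paralog, so it cannot be concealing anything here.

Repeat the imaging with independent cultures, set background from dye-only cells of the same genotype, and count positive cells using single sections. If the pattern holds, report cytosolic localization with no detectable mitochondrial pool, and give the promoter and strain genotype as you normally would.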